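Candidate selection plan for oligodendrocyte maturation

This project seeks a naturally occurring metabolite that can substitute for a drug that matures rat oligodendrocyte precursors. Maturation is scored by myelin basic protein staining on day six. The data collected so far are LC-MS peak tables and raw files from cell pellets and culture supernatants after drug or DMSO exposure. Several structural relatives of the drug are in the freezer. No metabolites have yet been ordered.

Purchasing will wait until we have an inactive comparator, because drug versus DMSO alone cannot separate maturation-related changes from the drug's other effects. Screen the stored relatives for one that fails to induce myelin basic protein, and verify that it reaches its target. A compound that simply stays outside the cells is uninformative.

Build a target list from the existing data, dropping medium components and keeping significant changes of either sign. A metabolite depleted from pellets may have been exported and could still work when supplied, so selecting only accumulations could discard the answer.

Use a pilot time course of gene expression to choose a harvest before maturation. Run a small targeted follow-up on pellets and supernatants from baseline, DMSO, drug and comparator cultures in one batch, aiming for six replicates. Discard shifts from baseline that DMSO also produces.

Make the central decision with ANOVA and Tukey's test across the three treatments. A metabolite goes to the top when the drug separates from both DMSO and comparator, and those two look alike. Remaining drug–comparator differences come next. Changes common to both compounds go last, however dramatic.

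Return to the raw supernatant files and integrate all candidates at their masses and retention times with no minimum intensity, since dilution can keep a released molecule out of the tables. Raise the priority of any that increase, including those depleted from pellets. Remove none for lack of signal.

Order the leaders themselves, allowing class stand-ins only further down, because even a small difference in chain length can abolish activity. Measure staining and viability over a dose range, then test each hit's near relatives and degradation products.

This selection scheme has little validation across cell types, and depletion often means only greater use or less synthesis. Before describing a hit as produced and secreted, check for damaged cells, assay its biosynthetic enzyme, and trace labeled precursors. Label every building block, as an abundant unlabeled pool can swamp a single tracer.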